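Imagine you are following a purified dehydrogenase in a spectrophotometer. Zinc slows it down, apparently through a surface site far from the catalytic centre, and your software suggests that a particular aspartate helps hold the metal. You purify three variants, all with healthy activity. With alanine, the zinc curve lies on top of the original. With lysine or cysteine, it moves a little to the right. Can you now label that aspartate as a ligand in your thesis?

Many of you will say yes, since two variants did something. But think about what each one asks. Alanine asks whether inhibition needs the carboxylate, and the answer was no. The others ask what happens when you put in something new. A positive charge can be felt at a distance. A thiol can make its own contact with zinc. Neither requires that the aspartate ever touched the metal, and remember that an IC50 is not a binding constant.

Have we excluded the aspartate? Not quite, because some sites hold zinc with one ligand missing. Still, your thesis should say that this side chain is dispensable and the predicted contact is doubtful.

Then go back to the model and ask what else could reach the zinc. Change those residues to alanine, titrate from below micromolar up to millimolar beside wild type, and look for loss of high-affinity inhibition. Try for a crystal structure with zinc bound. Labs have had mixed results here, and buried or catalytic sites may behave differently, so let those checks decide for your enzyme.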